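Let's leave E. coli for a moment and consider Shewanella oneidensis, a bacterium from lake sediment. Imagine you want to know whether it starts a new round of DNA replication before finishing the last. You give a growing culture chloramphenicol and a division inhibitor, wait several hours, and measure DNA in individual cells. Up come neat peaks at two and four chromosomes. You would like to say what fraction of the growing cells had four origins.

Reading that fraction straight off could overstate it. In E. coli, chloramphenicol stops translation rapidly but allows initiation for longer than rifampicin, so two-origin cells can finish neatly with four chromosomes. Even with division blocked and replication complete, you have only an upper bound.

Use rifampicin plus cephalexin, establish doses that work in your species, and count once the peaks stop changing. The evidence is mixed between laboratories and may not transfer to Shewanella, so split a culture, try both treatments, and see whether chloramphenicol enlarges the higher peak.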